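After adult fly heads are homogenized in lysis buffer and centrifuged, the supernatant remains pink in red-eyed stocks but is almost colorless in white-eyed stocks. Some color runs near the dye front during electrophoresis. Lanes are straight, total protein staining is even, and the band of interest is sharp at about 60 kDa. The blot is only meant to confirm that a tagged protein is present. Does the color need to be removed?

No, you can leave it. The color is eye pigment, mainly red pteridines with some brown ommochromes, which is why the white-eyed extracts lack it. These small molecules run near the dye front, far from your 60 kDa band, and straight lanes, even staining and a sharp band show that they are doing no harm.

Carry on as you are. If any color transfers to the membrane, you can trim off the bottom edge, which is mainly useful for fluorescent detection because the pigments can fluoresce. They can also bias absorbance-based protein assays, so load equal numbers of heads when comparing red-eyed and white-eyed stocks. To confirm that the band is your tagged protein, just check that it is the expected size and absent from a lane of untagged flies.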